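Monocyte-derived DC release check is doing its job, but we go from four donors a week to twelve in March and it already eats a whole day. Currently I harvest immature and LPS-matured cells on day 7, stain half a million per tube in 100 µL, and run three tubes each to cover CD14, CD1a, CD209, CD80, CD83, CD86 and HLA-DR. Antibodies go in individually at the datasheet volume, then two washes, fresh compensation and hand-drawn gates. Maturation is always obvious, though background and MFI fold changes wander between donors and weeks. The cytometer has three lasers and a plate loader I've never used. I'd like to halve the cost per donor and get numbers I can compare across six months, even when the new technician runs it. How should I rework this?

I'd move to one eight-color panel, your seven markers plus a viability dye, in a 96-well plate. Stain 100,000 cells in 50 µL with Fc block for 25 minutes at 4°C, then wash twice. Twelve donors become 24 wells plus controls. Put CD83 and CD80 on bright fluorochromes.

Titrate each antibody on mixed immature and mature cells. Halving the volume already halves antibody use at the same concentration, and titration often saves as much again. Use one master mix, with the appropriate buffer if you're combining polymer dyes.

For comparability, set detectors to fixed bead targets each run, and use a saved gating template and compensation matrix, rechecking compensation after servicing or new tandem lots. Include unstained wells for each donor and condition, because autofluorescence varies. Report background-subtracted medians and percent positive, since fold changes swing with a dim denominator. Freeze a large batch of immature and mature reference cells and thaw a pair each run to separate assay drift from donor variation. Keep the LPS lot and stimulation time fixed too.

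Try the loader with spare cells first, checking mixing and carryover, and transfer to tubes if it misbehaves. Before March, run both methods on about six donors to reset release limits, and have the new technician stain the same samples independently from your written protocol.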